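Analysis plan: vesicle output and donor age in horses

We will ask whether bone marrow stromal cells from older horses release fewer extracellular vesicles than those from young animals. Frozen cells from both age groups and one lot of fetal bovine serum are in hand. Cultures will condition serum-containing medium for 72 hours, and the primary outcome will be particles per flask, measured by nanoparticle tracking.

We will clear bovine particles by polyethylene glycol (PEG) precipitation before any culture begins. Four volumes of serum will receive one volume of sterile 50% w/v PEG 6000, stand overnight at 4°C, and be centrifuged for 30 minutes at 1,500 × g. The sterile-filtered supernatant will make up 5% of the medium.

Ultrafiltration at 100 kDa offers similar clearance but leaves only about a quarter as much protein. The accompanying loss of growth factors can slow viable cells even in 10% serum, so an apparent age effect could reflect differing tolerance of deprivation.

Because the evidence for PEG is narrow and may not extend to horses, each donor's 72-hour proliferation will first be compared with that in 4% untreated serum, the dilution-matched control. Viability alone will not qualify the medium.

Yield will be the conditioned-medium count minus the count in identically processed cell-free medium, and their ratio will indicate purity. We will compare yields between age groups, report cell numbers alongside them, and note that effects of residual PEG on vesicle formation are unknown.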